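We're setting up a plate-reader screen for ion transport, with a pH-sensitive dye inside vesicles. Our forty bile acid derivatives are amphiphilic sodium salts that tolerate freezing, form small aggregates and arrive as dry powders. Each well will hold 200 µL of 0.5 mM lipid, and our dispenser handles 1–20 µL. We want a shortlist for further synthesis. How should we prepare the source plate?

With compounds that gather into assemblies, dissolving them is an experimental choice. Solvent and concentration influence which species are present, and apparent activity may shift with them. Your source plate will impose that choice on all forty, so an unlucky one could strip good candidates from the shortlist.

There is a precedent in urea-carboxylate amphiphiles, some of which are active in a chloride-electrode assay from DMSO but can appear inert from plain water. On the other hand, in a pH-gradient assay, which is closer to yours, some are about equally potent from 95:5 water/ethanol and DMSO. That contrast has no established explanation, and reports from other labs are mixed. For bile acids, treat it as a possibility to test.

Fill the source plate with 5 mM solutions in neat DMSO. Dispense 2 µL per well for 10 mol%, mixing immediately, and skip any aqueous intermediate plate. Vary dose by volume, within the limit set by leakage in matched DMSO wells. On a pilot plate, compare a few compounds from DMSO, water and 95:5 water/ethanol, using equal doses and one vesicle preparation. Follow up every aqueous negative from DMSO, and attach the stock solvent and concentration to each potency.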